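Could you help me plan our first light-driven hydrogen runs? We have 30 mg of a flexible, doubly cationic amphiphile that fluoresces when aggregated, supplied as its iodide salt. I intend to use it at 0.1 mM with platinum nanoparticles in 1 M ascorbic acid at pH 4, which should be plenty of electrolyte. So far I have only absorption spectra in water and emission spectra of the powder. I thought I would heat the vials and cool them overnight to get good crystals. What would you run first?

First establish that the dye assembles in your donor solution. Which anion is present can matter more than how much electrolyte there is. Excess ascorbate probably displaces the dye's own iodide, and it can leave you with freely moving molecules that bleach without making hydrogen.

1. Add increasing sodium iodide to dye in the full ascorbate medium. Find where the fluorescence quantum yield climbs to a plateau, and look for particles by microscopy.
2. For photocatalysis, combine 0.1 mM dye with 3 nm platinum particles at 8 µM platinum. Add 25 µL of 1 M sodium iodide per millilitre of final mixture, adjusting to your plateau. This iodide level need not disable the platinum.
3. Drop the overnight cooling. Slowly grown crystals may cost you about nine tenths of the activity, probably partly through lost surface area.
4. Purge with nitrogen and stir under 100 mW/cm² white light, alongside a vial given water in place of iodide.
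5. Filter a reacted sample and check that the solid carries the activity.

The amounts and the heating penalty rest on one dye family, so verify them with replicate vials.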